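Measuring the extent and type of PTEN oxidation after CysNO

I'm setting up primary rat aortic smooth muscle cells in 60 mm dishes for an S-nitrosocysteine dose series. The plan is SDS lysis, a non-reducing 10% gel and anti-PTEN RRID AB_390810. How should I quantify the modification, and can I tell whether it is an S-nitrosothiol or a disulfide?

The antibody is what catches my eye. With those cells and CysNO, AB_390810 detects oxidized PTEN poorly, so oxidized/(oxidized + reduced) underestimates oxidation.

Make three aliquots of each lysate, including untreated cells, with no reductant, 20 mM ascorbate or 20 mM DTT. Shake them for 30 minutes at 25°C, add non-reducing sample buffer containing 100 mM maleimide, and blot equal loads together.

Expect the reduced band to fade with dose and to return with DTT but not ascorbate. That points to a disulfide rather than a stable S-nitrosothiol, provided your ascorbate treatment reduces a known S-nitrosothiol. With thiols unblocked at lysis, you cannot conclude that the bond formed inside the cell.

For quantification, compare the summed no-reductant bands with the DTT lane. Only a match at every dose would justify the ratio. Given a shortfall, and DTT restoring the control level, normalize the no-reductant reduced band to total protein and report its loss relative to untreated cells as an index of oxidation.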